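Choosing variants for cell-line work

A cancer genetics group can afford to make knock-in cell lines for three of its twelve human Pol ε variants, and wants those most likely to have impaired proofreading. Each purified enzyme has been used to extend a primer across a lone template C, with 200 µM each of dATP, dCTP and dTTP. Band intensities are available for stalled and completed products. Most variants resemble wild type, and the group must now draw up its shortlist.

A shortlist taken straight from these intensities could discard the very variants the group wants. Under these conditions, wild-type Pol ε readily gets past C, usually by placing A opposite it, and eliminating the exonuclease makes little difference. Resemblance to wild type therefore says little about proofreading, although a strong mutator such as P286R may still stand out. Neither new flanking bases nor 80 µM dNTPs reliably restores the contrast.

The selection should rest on new measurements at a unique template A, G or T, each with its complementary nucleotide withheld. Because support comes from few sequence contexts and is inconsistent across laboratories, begin by testing wild-type and exonuclease-dead controls at all four bases.

Equalise the enzymes by their activity with a complete dNTP mix. For the test reactions, use 200 µM of each remaining dNTP, since physiological concentrations can erase the difference between controls. Provide several hundred times more primer-template than enzyme to limit rebinding. Take samples after one, two, three and four minutes at 37 °C, and ignore unextended primer when calculating:

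Percent bypass = 100 × full-length / (full-length + stalled).

Average the four values only if product builds up, primer remains plentiful and the percentage holds level. An upward drift calls for less enzyme or a shorter incubation.

Investigate high wild-type values by checking mismatch excision without dNTPs and trying independent nucleotide and template lots. Next, extend a biotinylated primer, bind it to streptavidin, clear single strands with exonuclease VII, remove the template with heat and sequence beside a four-dNTP control. Opposite C, G suggests dGTP contamination or carried-over template, whereas A fits misinsertion or template deamination.

Finally, favour variants that approach or exceed the exonuclease-dead control on templates that distinguish it from wild type. This ranking does not give mutation rates in cells: V411L is a tumour hypermutator, yet its bypass does not exceed that control's.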